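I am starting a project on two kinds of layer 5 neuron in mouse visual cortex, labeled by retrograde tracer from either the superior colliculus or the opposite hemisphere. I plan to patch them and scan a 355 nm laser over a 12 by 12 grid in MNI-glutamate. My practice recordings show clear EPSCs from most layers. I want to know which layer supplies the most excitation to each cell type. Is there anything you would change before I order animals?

Yes, order PV-Cre mice. Your laser will also drive parvalbumin (PV) interneurons, which fire quickly and seemingly block spikes in neighboring excitatory cells. Some layers lose more input than others, so your ranking could be wrong. Clamping cannot recover that input, and GABA-A antagonists trigger epileptiform bursts.

Inject Cre-dependent eNpHR3.0 virus 2–4 weeks before recording, and make sure expression reaches the entire grid. Illuminate the field at 593 nm, beginning 7 ms ahead of every flash and finishing 60 ms after it. Set the brightness by confirming, cell-attached, that labeled PV cells no longer fire.

Scan each neuron near −60 mV with the yellow light on and off. Score the total amplitude of EPSCs starting 3–25 ms after the flash, less spontaneous rate × mean amplitude × 22 ms. Rank layers using the light-on scores, and watch for prolonged EPSC barrages, which suggest polysynaptic input.

This rests on little data from another cortical area, so report your own on-to-off ratio for each layer. Remaining inhibition and cut axons mean that even these maps will read somewhat low.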